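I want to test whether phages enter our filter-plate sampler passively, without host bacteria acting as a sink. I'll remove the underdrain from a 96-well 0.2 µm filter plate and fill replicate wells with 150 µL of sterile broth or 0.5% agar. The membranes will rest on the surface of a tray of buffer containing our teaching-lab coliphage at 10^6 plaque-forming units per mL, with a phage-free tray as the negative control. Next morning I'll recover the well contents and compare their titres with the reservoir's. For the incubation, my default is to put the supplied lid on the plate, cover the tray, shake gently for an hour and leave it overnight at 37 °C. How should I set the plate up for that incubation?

Passive entry would appear as phage in the sterile wells by morning, with none in the negative control. Without hosts there can be no amplification, and the phage-free tray covers contamination. The same result would appear, however, if liquid moved through the membranes, so the plan depends on the wells holding their contents.

In a typical well, 150 µL stands about 5 mm high, giving roughly 50 Pa of pressure above the reservoir surface. In air, surface tension at the pores easily holds this back. Once the wetted underside touches buffer, that barrier disappears, and the loose supplied lid lets air replace any liquid that leaves. Typical 0.2 µm membrane permeabilities suggest an initial flow of around a microlitre per minute, enough to drain much of the broth overnight. Covering the tray limits evaporation but does nothing to stop this.

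The remaining film of liquid could then approach the reservoir's titre through sloshing and exchange over a very short distance, looking like successful sampling. Agar would stay in place, so the comparison between fillings would also be distorted.

An airtight seal over each well should prevent drainage, because losing only about 0.1 µL would lower the pressure in a 200 µL headspace enough to support the column. Phages could still diffuse through the membrane. Trapped air does expand on warming, though, so sealing at room temperature could expel ten microlitres or more at 37 °C.

I recommend replacing the lid with non-breathable adhesive film, pressed firmly around every well before the membranes touch the buffer. Bring the filled plate and buffer to 37 °C before sealing, then cover, shake and incubate as proposed. At harvest, lift the plate out before unsealing, and confirm that the broth wells still hold about 150 µL before interpreting their titres.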